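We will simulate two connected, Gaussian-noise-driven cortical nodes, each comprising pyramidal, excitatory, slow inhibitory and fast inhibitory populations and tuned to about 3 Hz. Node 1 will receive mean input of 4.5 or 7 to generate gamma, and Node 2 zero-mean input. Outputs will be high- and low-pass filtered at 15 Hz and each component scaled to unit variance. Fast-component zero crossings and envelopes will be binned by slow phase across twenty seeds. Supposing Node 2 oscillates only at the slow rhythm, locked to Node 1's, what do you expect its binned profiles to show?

Let's start with what our fast channel responds to, which is anything that passes a 15 Hz high-pass filter. If Node 2 were a perfect 3 Hz sinusoid plus independent, steady noise, a good filter would leave only noise, and we would get flat profiles.

But our populations interact through sigmoid firing functions, so the slow wave will generally be asymmetric or sharp. That shape contains harmonics, and those at 15, 18, 21 Hz and above pass the filter. Each steep transition becomes a brief ripple at the same slow phase on every cycle. The sigmoid's changing slope can also transmit more noise at some phases than others.

Could these remnants be too small to matter? They need only compete with the noise above 15 Hz, which synaptic filtering already attenuates. We then scale them to unit variance, making even a tiny residue look as large as Node 1's real gamma. Averaging twenty seeds sharpens the pattern, because the harmonics are always locked to the slow wave.

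So we should expect structured profiles in Node 2 despite its lack of gamma. The envelope should peak near the sharpest part of the slow wave, and zero crossings should cluster at particular phases, mimicking amplitude and frequency coupling. Since the nodes are locked, this could look like coupling transmitted from Node 1. To tell them apart, we should inspect unscaled spectra for a distinct gamma peak, compare absolute fast power, and run Node 2's average slow waveform plus matched noise through the same pipeline.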